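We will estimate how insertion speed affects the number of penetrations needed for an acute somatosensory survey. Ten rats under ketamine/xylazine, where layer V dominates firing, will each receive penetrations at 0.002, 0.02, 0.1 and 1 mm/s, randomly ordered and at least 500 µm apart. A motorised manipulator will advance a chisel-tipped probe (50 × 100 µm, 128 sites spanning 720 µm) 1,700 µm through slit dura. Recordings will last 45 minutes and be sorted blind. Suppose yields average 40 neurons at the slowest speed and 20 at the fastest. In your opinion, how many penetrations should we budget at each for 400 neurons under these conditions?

Before dividing 400 by the yields, I want to consider whether the probe samples the same tissue at each speed. Cortex dimples and drags during insertion, so equal manipulator travel needn't mean equal depth, and that could matter when layer V supplies most of the spikes. With sites starting near the tip, the array should span roughly 1,000 to 1,700 µm, overlapping much of layer V. To halve the yield through position alone, I'd need a systematic shift of a few hundred micrometres. With a thin chisel tip, slit dura and 45 minutes for the tissue to relax, my rough expectation is a difference of tens of micrometres. Tissue disturbance is therefore the likelier explanation, and the position of the active band along the array will show any shift. Besides, a survey using the same procedure would inherit the same offset, so the yields would still apply.

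I also wonder about damage from earlier tracks and drifting anaesthesia. Random ordering spreads those effects across speeds, and 500 µm spacing is well beyond the usual range for isolating a neuron, making double counting unlikely. The averages already include the cost of four penetrations per rat, so they should transfer to a similar schedule.

I'd budget about 10 penetrations at 0.002 mm/s and 20 at 1 mm/s. Those give 400 neurons on average, so if 400 is a firm minimum I'd allow roughly 12 and 24, adjusting for the scatter you observe. A slow insertion takes 850 seconds, or about 14 minutes, against under two seconds for a fast one. Including the recordings, the basic budgets come to about 10 hours and 15 hours, or three rats and five at four penetrations each. The slowest speed is therefore cheaper in both time and animals.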